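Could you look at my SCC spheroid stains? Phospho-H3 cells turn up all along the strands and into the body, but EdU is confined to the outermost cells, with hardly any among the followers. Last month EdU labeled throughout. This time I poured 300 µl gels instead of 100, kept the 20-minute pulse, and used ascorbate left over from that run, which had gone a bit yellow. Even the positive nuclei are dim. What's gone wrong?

My best bet is a weak click reaction. Yellow ascorbate has oxidized, so active copper runs out early, especially in a thicker gel. The extra collagen may also have slowed EdU delivery during such a short pulse. Phospho-H3 throughout says the inner cells are still cycling.

To tell these apart, wash a stained gel and click it again for an hour with freshly dissolved ascorbate, added last, and enough cocktail to cover it generously. If followers light up, it was the chemistry, and you can rescue the other gels. If they stay dark, too little EdU probably reached them.

Next time, use fresh ascorbate and return to 100 µl. If you need 300, pulse for one to two hours at 10 µM, counting the gel volume in your dilution.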